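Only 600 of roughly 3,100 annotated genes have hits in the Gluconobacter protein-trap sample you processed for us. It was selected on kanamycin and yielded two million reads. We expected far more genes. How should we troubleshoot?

My best bet is too few independent clones, as two million reads is normally enough to find far more than 600 genes. You won't reach all 3,100, though, because a trap needs an expressed gene that tolerates insertion and gives an active fusion.

Start by comparing the number of unique in-frame sites with your colony count, and plotting genes detected against subsampled reads. Then consider these causes in order.

1. The library was too small. An early plateau with only one or two sites per gene points here. Only about one in six insertions within genes has the right orientation and frame, so pool independent transformations or matings to reach at least 20,000 to 30,000 resistant colonies. If electroporation is poor, restriction may be responsible, so try a type I restriction inhibitor or conjugation.
2. Selection was too stringent. Many sites per gene, mostly in strongly expressed genes, suggest this. Titrate kanamycin against the parent, use the lowest dose that suppresses it, and allow extra days for small colonies. Use buffered mannitol medium, since acid production from glucose weakens kanamycin and makes selection uneven.
3. Diversity was lost during growth or library preparation. Suspect this if a few sites take most reads, or sites are far fewer than colonies. Harvest directly from plates without further growth, and repeat the preparation with more genomic DNA and fewer PCR cycles.
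4. Most in-frame fusions gave no resistance. In E. coli, kanamycin survivors can cluster at the extreme ends of genes, even non-essential ones at the lowest selective dose, leaving each gene a small target. This varies between labs and systems and may not hold in Gluconobacter, so plot in-frame hits by relative position in non-essential genes, ideally against an unselected pool. If interiors are sparse, size a larger library from your observed yield, and keep terminal hits when calling genes.
5. Our analysis discarded real hits. Low mapping or a large loss at the frame filter would show this. We should check junction trimming, coordinates, read thresholds and that the reference matches your strain, none of which needs new sequencing.

Sequence deeper only if the curve is still climbing. If the cause remains unclear and your transposon has a second marker, sequence a pool selected on that alone. Broad coverage there implicates the kanamycin selection or inactive fusions, while poor coverage implicates delivery or preparation. If a large, gently selected library still plateaus, add other growth conditions to switch on more genes.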